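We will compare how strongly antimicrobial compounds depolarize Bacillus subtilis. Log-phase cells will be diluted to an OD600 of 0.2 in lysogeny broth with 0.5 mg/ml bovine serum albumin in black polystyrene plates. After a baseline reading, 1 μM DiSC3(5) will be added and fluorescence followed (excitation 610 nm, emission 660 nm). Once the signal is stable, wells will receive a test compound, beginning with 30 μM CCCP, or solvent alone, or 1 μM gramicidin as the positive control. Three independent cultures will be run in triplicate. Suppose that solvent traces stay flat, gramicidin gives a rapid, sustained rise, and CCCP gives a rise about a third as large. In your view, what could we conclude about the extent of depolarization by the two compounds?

Let's put the amounts on the board. At this density, cells occupy very roughly a ten-thousandth of the well. They concentrate the cationic dye until it self-quenches, and depolarization releases it. To compare rises, we need released dye to be equally bright with either compound.

Now we have 1 μM dye, about 7.5 μM albumin and 30 μM CCCP. Could albumin mop up the CCCP? It will bind some, but CCCP is in fourfold excess, and a few micromolar free is normally enough to uncouple B. subtilis within a minute or so. Gramicidin also acts quickly, so neither dose nor timing readily explains a threefold gap.

Could CCCP absorb our light? It absorbs mainly in the near ultraviolet and blue, so filtering at 610 or 660 nm is negligible. Direct interaction is another matter. CCCP is largely a lipophilic anion at this pH, in thirtyfold excess over a lipophilic cation. Collisions in free solution are too rare during a roughly nanosecond fluorescence lifetime, but the two can associate and concentrate together in membranes and on albumin, and CCCP is a recognised quencher of this dye. If the baseline is 20 and full release gives 100, quenching by just over half gives 47, exactly a one-third rise. That is quite plausible, and neither the solvent nor the gramicidin wells would reveal it.

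We can conclude that gramicidin depolarizes strongly, but we cannot conclude that CCCP depolarizes a third as much, or even less. Most likely both largely collapse the potential and CCCP suppresses the signal. We should add CCCP to cell-free medium containing albumin and dye, and to cells already at the gramicidin plateau, where a fall would expose the interference. We should screen each test compound likewise, and compare those that interfere by an independent method, such as GFP-MinD delocalization or tetraphenylphosphonium uptake.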